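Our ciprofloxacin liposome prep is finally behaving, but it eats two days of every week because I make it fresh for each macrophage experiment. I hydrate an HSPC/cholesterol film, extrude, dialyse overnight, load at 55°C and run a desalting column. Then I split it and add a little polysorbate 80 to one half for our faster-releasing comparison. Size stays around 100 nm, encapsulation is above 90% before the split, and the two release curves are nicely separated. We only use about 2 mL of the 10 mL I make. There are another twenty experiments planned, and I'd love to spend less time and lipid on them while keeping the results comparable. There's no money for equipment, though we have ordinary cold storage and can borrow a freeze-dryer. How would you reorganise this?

Make one 50 to 60 mL batch, loaded but without polysorbate, and refrigerate it. Gradient-loaded ciprofloxacin in HSPC/cholesterol generally keeps for months, and this covers all twenty experiments plus checks. Extrude and desalt in portions if necessary, then pool.

Filter at 0.22 µm, assay the drug, and store sterile 2 mL aliquots in the dark. On each experiment day, split one and add polysorbate at a fixed ratio and incubation time, since it promotes leakage during storage.

Skip freezing and freeze-drying, which can cause leakage or crystallise the drug inside, slowing release. Polysorbate 80 can also make the lipid clump on freezing, even with sucrose. Polysorbate 20 tolerates freezing, but then gives a burst followed by slow release, changing your comparison.

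Check size and encapsulation fortnightly at first, and both release curves monthly. If encapsulation falls below 90% or the curves drift, switch to one 10 mL batch per month.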